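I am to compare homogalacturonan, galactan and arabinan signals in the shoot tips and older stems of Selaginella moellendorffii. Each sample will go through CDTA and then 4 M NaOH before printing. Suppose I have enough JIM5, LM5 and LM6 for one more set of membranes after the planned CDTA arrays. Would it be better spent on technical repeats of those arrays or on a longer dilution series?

Either choice would only refine my reading of an extract that may hold little of the signal. In this spikemoss, all three epitopes can show up chiefly in NaOH, so I could end up ranking tips against stems on a small share of each. I am tempted to skip JIM5 there because alkali removes methyl esters, but it still detects homogalacturonan in that extract. I will spend the spare antibody on the NaOH arrays, JIM5 included, and compare the tissues across both extracts at equal starting mass.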